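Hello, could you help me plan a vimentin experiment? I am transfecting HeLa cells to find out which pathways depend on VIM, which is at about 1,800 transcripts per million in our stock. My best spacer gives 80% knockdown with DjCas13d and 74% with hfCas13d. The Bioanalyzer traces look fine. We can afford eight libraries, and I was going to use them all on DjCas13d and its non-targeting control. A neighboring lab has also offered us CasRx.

I would use hfCas13d, because VIM is so abundant. Target binding makes Cas13d cut other RNAs, and plentiful targets activate more enzyme. DjCas13d can then move hundreds of genes in both directions while your traces stay clean, and you could mistake those genes for vimentin biology. A non-targeting control leaves the enzyme idle, so it cannot subtract the damage.

1. Confirm VIM's rank under your culture conditions. Your value puts it well inside the top 5%, which I treat as risky. Nobody has established a safe cutoff.

2. Accept the six-point loss, since hfCas13d usually changes far fewer genes. If you need deeper depletion, screen more guides. Diluting DjCas13d is no guarantee, as modest activity can still distort expression. Decline the CasRx, which has strong collateral activity.

3. Run a pilot, because this preference rests on a few targets in transiently transfected lines, and other labs' findings are mixed. Co-express an untargeted fluorescent reporter and read it at 24 to 48 hours. For each enzyme, calculate the signal with the VIM guide divided by the signal with the non-targeting guide. A ratio reproducibly below one points to collateral cleavage, although a normal one is not proof of specificity. Also look for extra bands below 28S rRNA, even if the integrity number is high.

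4. Make four hfCas13d libraries with the VIM guide and four with the non-targeting guide.

5. After sequencing, see whether reporter or Cas13d transcripts dropped in the VIM samples. If you later profile both enzymes at similar knockdown, distrust anything unique to DjCas13d.

6. Confirm your main hits by a route without Cas13, such as siRNA. Even hfCas13d can cause some bystander damage against extremely abundant targets.

Should you want to compare intrinsic potency, titrate the plasmids to equal protein levels first. Repeat the pilot if you move to viral delivery or tissue.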